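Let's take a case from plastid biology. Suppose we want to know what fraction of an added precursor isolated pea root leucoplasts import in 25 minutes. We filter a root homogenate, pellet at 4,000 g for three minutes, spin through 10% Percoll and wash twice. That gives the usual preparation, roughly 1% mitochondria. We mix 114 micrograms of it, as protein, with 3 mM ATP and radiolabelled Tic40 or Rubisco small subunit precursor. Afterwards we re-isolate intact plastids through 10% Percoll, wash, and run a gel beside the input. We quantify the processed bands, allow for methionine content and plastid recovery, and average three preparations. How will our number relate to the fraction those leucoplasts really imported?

The first thing I would ask is whose processing you are measuring, because pea mitochondria can take up and cleave some chloroplast precursors, including the small subunit. At roughly 1% contamination, though, you have on the order of 1 microgram of mitochondrial protein against 113 micrograms of the rest. To supply even a tenth of the signal, those mitochondria would need to import about ten times as much per microgram as the leucoplasts, and then follow them through another Percoll spin and wash. Conditions chosen for plastids, with no added respiratory substrate, give little reason to expect that. Any contribution would matter most for the small subunit, which leucoplasts tend to import weakly, but it should still be minor.

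You also have no protease step, so could surface-bound protein be counted as imported? Bound precursor will certainly come down with the plastids, but it runs at full length, and you are counting processed bands. Cleavage requires the transit peptide to reach the stromal peptidase. Peptidase released from broken plastids could process a little outside, but that product should mostly stay above the cushion or wash away. Tic40 is cleaved in two steps, so include both its intermediate and mature bands, each with the appropriate methionine count.

The remaining loss is plastids that break or fail to pellet after importing. That could be substantial, but your recovery correction addresses it, as the methionine correction addresses label removed with the transit peptide.

Your number should therefore be a fair estimate of the fraction of added precursor that the leucoplasts imported and processed in 25 minutes, within ordinary gel and recovery error. I would expect no large systematic bias in either direction, and would report it as import efficiency for that amount of plastid at 3 mM ATP.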